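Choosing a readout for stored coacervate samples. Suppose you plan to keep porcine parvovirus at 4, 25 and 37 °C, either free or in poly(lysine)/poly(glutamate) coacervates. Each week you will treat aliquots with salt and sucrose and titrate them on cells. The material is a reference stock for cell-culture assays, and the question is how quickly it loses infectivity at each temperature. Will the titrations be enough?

Yes, they will. Titer becomes misleading when it is used to predict an antibody response. Parvovirus partly released from these coacervates and injected with alum raises less IgG in mice than free virus, even when unheated and still infectious. A vaccine project therefore needs antibody measurements before it optimizes storage.

Your question is how fast infectivity declines, and titration measures that directly. Whatever the stock might do to IgG in a mouse has no bearing on the answer.

Titrate replicate aliquots of each formulation on day zero and at every sampling time, keeping the release procedure, cells and scoring consistent. Calculate the loss as log10 of the starting titer minus log10 of the stored titer, using each formulation's own baseline. Plot loss against time for each temperature, and where the trend is roughly straight, report the slope with its confidence interval. Record samples below the detection limit as below that limit, without entering them as zero.

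Run the time course as planned, and choose the storage condition with the slowest loss of titer.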